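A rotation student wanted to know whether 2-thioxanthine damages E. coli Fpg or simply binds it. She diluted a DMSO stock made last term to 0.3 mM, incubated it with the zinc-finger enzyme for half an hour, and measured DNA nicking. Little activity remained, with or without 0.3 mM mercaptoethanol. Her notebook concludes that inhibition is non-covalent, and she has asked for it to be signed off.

The stock has been in DMSO since last term. There, 2-thioxanthine can form a disulfide able to oxidise zinc-bound cysteines, while the pure thione should be inactive at her dose. Her mercaptoethanol tube cannot exclude this. Equimolar thiol may slow zinc loss twofold or less, leaving most enzyme damaged after half an hour.

She should first examine the stock by LC-MS and compare it with new, reduced compound prepared without DMSO. Next, she should mix 5 µM Fpg with 100 µM PAR, a zinc indicator, in EDTA-free buffer, add compound and record absorbance at 500 nm for an hour. She needs solvent-only and enzyme-free blanks, plus zinc sulfate standards with and without compound. Fitting zinc per enzyme to A(1 − exp(−kt)) gives the rate k, to be compared across no reductant, 0.3 mM mercaptoethanol and 1.5 mM TCEP.

Release that approaches one zinc per enzyme, tracks lost nicking and is suppressed by TCEP would support oxidation. Non-reducing mass spectrometry should then confirm it. Her present conclusion cannot be signed off.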